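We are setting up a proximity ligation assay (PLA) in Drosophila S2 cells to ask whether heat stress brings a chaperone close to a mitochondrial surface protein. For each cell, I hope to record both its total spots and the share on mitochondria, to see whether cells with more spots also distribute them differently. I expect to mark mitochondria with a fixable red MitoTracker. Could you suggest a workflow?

Because you need both measurements from each cell, check the counterstain first. Experience with MitoTracker Red CM-H2XRos in human HCT116 cells is that loaded samples give fewer PLA spots, by an unknown amount. Your insect cells and targets are different, but you should not assume they are exempt. Ordinarily I would count unstained coverslips and locate spots on stained ones, which would lose your pairing.

Prepare dye-loaded and vehicle-treated coverslips for both stressed and resting cells, ideally in three runs, and process them together. Count whole-cell maximum projections with identical settings and one threshold from dye-free controls lacking a primary antibody. Matching depth matters, since comparing planes with projections could itself account for a drop.

For each condition, calculate loss = 1 − (stained spots per cell ÷ unstained spots per cell). If the dye fails, try an antibody against a fly mitochondrial marker and test it the same way. Judge overlap in single planes, and measure mitochondrial content too.

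Adopt the combined readout only once the loss proves small beside the heat effect and similar in both conditions.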